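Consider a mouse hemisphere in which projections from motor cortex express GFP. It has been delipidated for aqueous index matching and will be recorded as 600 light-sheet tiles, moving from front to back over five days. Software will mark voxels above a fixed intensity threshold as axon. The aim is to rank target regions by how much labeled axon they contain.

Each tile's signal is the product of the GFP present, its initial brightness and the fraction still fluorescent when the tile is recorded. As a simple model, write S = N × b × exp(−kt) × 2^(−n/h). Here N is GFP amount, b is brightness, k is the storage fading rate, t is waiting time, n counts prior exposures and h is the bleaching half-life in exposures.

Because t grows from front to back, identical axons can pass the threshold early and miss it late. Reducing laser power lengthens h but leaves k untouched, so the medium must also change.

EDTP (Quadrol) at 1% by weight helps with three terms. Expect b to rise by roughly 40% in cleared tissue and k to fall. In uncleared tissue, h grows by about a third. Therefore, mix 1 g per 99 g of matching solution, and maintain that concentration in the gel and bath to prevent washout.

The change in k is poorly quantified. Check it using treated and untreated slices imaged only after equilibration and five days later, dividing final by initial background-subtracted intensity.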